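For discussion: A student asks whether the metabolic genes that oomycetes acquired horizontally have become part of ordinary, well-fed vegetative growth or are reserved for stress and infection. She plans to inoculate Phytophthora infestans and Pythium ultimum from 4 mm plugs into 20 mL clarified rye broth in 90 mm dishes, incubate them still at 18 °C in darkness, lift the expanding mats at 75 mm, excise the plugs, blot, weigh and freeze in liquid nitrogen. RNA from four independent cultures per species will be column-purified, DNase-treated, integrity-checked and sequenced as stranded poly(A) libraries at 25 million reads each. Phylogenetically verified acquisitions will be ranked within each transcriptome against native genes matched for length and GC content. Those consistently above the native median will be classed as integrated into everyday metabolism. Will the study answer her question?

Sequencing counts transcripts pooled from every hypha harvested, so I need to picture what a 75 mm mat contains. Its edge is young and growing, but its interior has sat for days in roughly 3 mm of unstirred broth. That older mycelium may be short of nutrients or oxygen, and in Phytophthora it may be sporulating. Excising the plug removes very little of it. If the outer 5 mm represents fresh growth, roughly three quarters of the area lies behind that zone.

Now suppose the acquired genes really are reserved for hardship. Strong induction in the interior could still lift them above the native median, which is a modest threshold when many native genes are nearly silent in culture. All four cultures would agree, and continued expansion would show only that the edge was growing. Pythium also reaches the target diameter much sooner, so equal size does not ensure comparable physiology.

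The broth offers a second route to the same result. Rye extract supplies plant glucans and other carbohydrates, while many acquired oomycete genes help break down or import plant material. A gene normally induced by host substrates could therefore look like a housekeeping gene. Clarification removes particles but leaves soluble inducers.

The technical alternatives trouble me less. Phylogenetic verification and poly(A) selection make bacterial contamination an unlikely explanation, DNase and stranded libraries limit genomic and antisense signal, and matching addresses length and GC bias. None of these reveals why a gene was switched on.

I am fairly confident that the study risks classing stress-induced or plant-induced genes as everyday metabolism, so I would make two changes. She should take her well-fed RNA from young growing margins in regularly refreshed medium, keeping the interiors as a separate comparison. She should also repeat that sampling in a defined medium without plant extract that supports good growth. Genes remaining high in the margins in both media would be credible parts of ordinary growth.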